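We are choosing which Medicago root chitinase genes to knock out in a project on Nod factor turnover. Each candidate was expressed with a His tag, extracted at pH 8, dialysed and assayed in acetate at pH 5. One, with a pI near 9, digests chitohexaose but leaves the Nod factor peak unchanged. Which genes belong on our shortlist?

Product accumulates roughly as surviving enzyme × turnover rate × time. Purification affects survival, while turnover depends on both substrate and pH. Chitohexaose digestion therefore cannot validate the Nod factor negative, so retest before dropping that gene.

To favour survival, extract cold at pH 7.5, immediately mix the nickel eluate with an equal volume of glycerol, and neutralise it. To address turnover, assay fresh in 25 mM potassium phosphate, pH 7.0, diluting the imidazole instead of dialysing. This combination is established for only one enzyme, so let your own retest, with an empty-vector control, guide the shortlist.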